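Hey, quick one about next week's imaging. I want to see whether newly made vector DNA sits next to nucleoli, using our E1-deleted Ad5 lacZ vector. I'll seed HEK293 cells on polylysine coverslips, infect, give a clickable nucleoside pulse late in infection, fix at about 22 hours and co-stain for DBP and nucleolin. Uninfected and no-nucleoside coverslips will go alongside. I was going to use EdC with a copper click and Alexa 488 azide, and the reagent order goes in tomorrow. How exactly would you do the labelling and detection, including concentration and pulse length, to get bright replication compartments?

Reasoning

HEK293 cells supply E1, so the vector should replicate, and 22 hours should catch active compartments. Ten thousand copies of a 36 kb genome already amount to 360 Mb, so there should be ample DNA to see. Brightness will depend more on how much analogue reaches the nucleotide pool during a short pulse.

That makes me hesitate over EdC. In human cells it labels DNA largely after deamination, ending up incorporated as EdU. HEK293 cells have little cytidine deaminase, and although dCMP deaminase offers another route, I wouldn't count on that keeping pace with endogenous thymidine nucleotide production. I think faint labelling is a real risk, though not a certainty. EdU bypasses the conversion and labels adenoviral DNA, and its toxicity develops too slowly to matter much in a terminal pulse.

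A fork moving at a kilobase or two per minute finishes a genome in roughly half an hour, which sets a sensible pulse length. I'd infect at about 5 to 10 infectious units per cell, add 10 µM EdU in warm medium at 21.5 hours, and fix 30 minutes later in 4% formaldehyde for 15 minutes. After 15 minutes in 0.5% Triton X-100 and a wash in 3% BSA, I'd click for 30 minutes in the dark at room temperature, using PBS with 5 µM Alexa 488 azide, 1 mM copper sulfate and 10 mM fresh sodium ascorbate added last. Then I'd wash three times, block, and stain DBP and nucleolin in red and far red.

Copper shouldn't trouble fluorophores added afterwards, and DBP staining plus the uninfected coverslips should distinguish viral compartments from host S phase foci. Tomorrow I'd order EdU instead of EdC and use it at 10 µM for 30 minutes.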